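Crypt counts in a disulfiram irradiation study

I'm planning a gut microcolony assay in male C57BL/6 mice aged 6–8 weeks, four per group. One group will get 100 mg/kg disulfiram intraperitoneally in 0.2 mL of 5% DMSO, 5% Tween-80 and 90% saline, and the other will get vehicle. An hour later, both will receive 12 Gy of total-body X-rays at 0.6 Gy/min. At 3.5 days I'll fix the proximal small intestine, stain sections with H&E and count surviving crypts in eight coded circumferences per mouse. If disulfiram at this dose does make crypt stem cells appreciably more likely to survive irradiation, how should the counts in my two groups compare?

The disulfiram group should have more surviving crypts per circumference than the vehicle group. A 12 Gy dose sterilizes many crypts, and those retaining a viable stem cell regenerate into countable microcolonies by 3.5 days, so better stem cell survival raises the count.

DMSO can protect against radiation, but each mouse gets only 10 μL, roughly 0.5 g/kg, whereas substantial protection generally takes several grams per kilogram. Both groups also receive the same amount, so any slight protection is shared and cannot account for a difference between them. Average the eight circumferences for each mouse and compare the four values per group.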